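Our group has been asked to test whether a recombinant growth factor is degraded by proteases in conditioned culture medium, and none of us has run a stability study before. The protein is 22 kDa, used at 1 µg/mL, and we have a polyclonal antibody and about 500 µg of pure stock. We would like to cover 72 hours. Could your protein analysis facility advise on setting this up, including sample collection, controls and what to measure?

We would spike the growth factor into cell-free conditioned medium, incubate it at 37°C and follow the intact 22 kDa band by western blot. Your polyclonal may also reveal fragments, and the whole study should need under 50 µg of stock.

Collect medium under your usual culture conditions, spin out the cells and pass it through a low-binding 0.22 µm filter. Add protein to 1 µg/mL in 500 µL per condition, using sterile low-binding tubes. Take 40 µL at 0, 1, 4, 8, 24, 48 and 72 hours, immediately heat in reducing SDS sample buffer for 5 minutes at 95°C, and freeze. Keep the pH steady with 25 mM HEPES or vented tubes in a humidified CO2 incubator. Start with a pilot at 0, 24 and 72 hours, then run the full series on three independent batches of medium.

The essential controls are growth factor in unconditioned medium with the same serum content, conditioned medium with growth factor plus a broad protease inhibitor cocktail and EDTA, and unspiked conditioned medium to reveal background bands. Some inhibitors decay within hours, so replenish them daily and include conditioned medium preheated to 95°C if it is serum-free.

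Load about 15 ng per lane on a 15% or gradient gel and transfer to 0.2 µm PVDF. Include standards from 1 to 20 ng on each blot, plot the percentage remaining against time, and estimate the half-life. If serum albumin distorts the lanes, load less or condition in low serum.

Faster loss in conditioned medium that inhibitors prevent is good evidence of proteolysis, even without visible fragments. Similar loss in every condition suggests adsorption or aggregation, so rinse the emptied tube with hot sample buffer and blot that too. Avoid relying on ELISA alone, because it may count fragments as intact protein. Finally, if you need to know that the factor still works, freeze extra aliquots without SDS or inhibitors for a bioassay.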